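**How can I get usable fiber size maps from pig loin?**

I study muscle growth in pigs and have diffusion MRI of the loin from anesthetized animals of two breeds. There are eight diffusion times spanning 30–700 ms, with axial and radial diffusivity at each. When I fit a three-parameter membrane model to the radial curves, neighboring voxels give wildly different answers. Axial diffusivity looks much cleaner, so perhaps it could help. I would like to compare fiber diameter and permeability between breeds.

Assuming you mean the random permeable barrier model, the speckle arises because different pairs of membrane time scale τ and density ζ produce almost identical curves. Fixing free diffusivity D0 helps, but its value is your most consequential choice.

Simply equating it with axial diffusivity (AD) probably sets it too high. The model then infers extra restriction, so diameter drops and permeability climbs. An excess of a few tenths of a µm²/ms can remove tens of micrometers, and an equal shortfall inflates diameter even more. Bounding τ leaves most of that diameter error in place.

1. In each pig, average radial diffusivity over a large loin region at every time. Fit D0, τ and ζ freely.
2. Divide that D0 by the pig's mean AD at times above 50 ms. Healthy human legs give roughly 0.9, but that figure rests on one scanner without histology, so use your own.
3. Set each pig's D0 to the cohort ratio multiplied by its mean AD over those times.
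4. Choose τ limits around your regional estimates. The human range of 350–750 ms is only a guide.
5. Generate 100 random dictionaries of 1,000 model curves, with ζ between 0.1 and 3 and independent noise matching your scans. Find each voxel's best match in every dictionary and take the median. Calculate diameter as 2√(D0·τ)/ζ.
6. Rerun with D0 10% higher and 10% lower. If τ collects at its lower limit, suspect an excessive D0. Collection at the upper limit suggests the reverse.
7. Plot your histograms against those from randomly drawn parameters. Chance alone gives diameters mostly around 25–100 µm, so believable values prove little.
8. Cross-check against the regional free fits, since smoother maps need not be more accurate.

Compare breeds by diameter, trusting rankings more than absolute sizes. Leave permeability out of your biological conclusions, because √(D0/(4τ)) now follows AD within a range that you imposed.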